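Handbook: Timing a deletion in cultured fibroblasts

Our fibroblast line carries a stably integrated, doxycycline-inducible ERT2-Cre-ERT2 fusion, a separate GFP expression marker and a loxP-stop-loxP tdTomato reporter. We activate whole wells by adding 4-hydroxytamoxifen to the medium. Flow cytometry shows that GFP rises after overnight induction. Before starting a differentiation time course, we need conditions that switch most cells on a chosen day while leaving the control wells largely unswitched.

The trigger here is a ligand, so Cre works with both ERT2 domains still attached. Caging both ends is a concern when violet light must cut Cre free through two photocleavable PhoCl linkers. That protein can photoconvert without recombining in stable, inducible cells, possibly because few molecules separate at both sites. It is better built as full-length Cre followed by one PhoCl and two ERT2 domains. Our fusion has nothing to cut, and 4-hydroxytamoxifen brings it into the nucleus intact. Keep the construct and run the usual titration.

1. Start with cells that have never been induced, and check their tdTomato baseline. Recombination is permanent, so earlier switching carries into every later measurement.
2. Induce with a range of doxycycline concentrations for 24 hours, because the amount of fusion affects both yield and background.
3. Add 4-hydroxytamoxifen for another 24 hours, keeping doxycycline present so that the enzyme remains available. Try 100 nM to 1 µM, then wash out both drugs.
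4. Include vehicle-only wells and wells given each drug alone. These separate existing background, activity without ligand and expression without induction.
5. Give a spare well constitutive Cre. If nothing else switches, this tells you whether the reporter works.
6. Count tdTomato-positive live cells five to six days later. The reporter takes time to accumulate, so an early count can understate leak.
7. Choose the lowest doses that switch most cells while keeping the doxycycline-only wells near baseline. Check growth as well, because excess Cre activity can harm cells.
8. Confirm any deletion of interest by genomic PCR, since floxed loci differ in how readily they recombine. Sample several times after treatment to establish when it happens, and schedule the differentiation accordingly.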